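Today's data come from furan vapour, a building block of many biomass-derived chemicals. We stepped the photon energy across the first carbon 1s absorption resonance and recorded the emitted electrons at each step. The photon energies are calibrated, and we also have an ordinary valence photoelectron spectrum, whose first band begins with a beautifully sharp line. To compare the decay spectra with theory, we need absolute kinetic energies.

Notice that the sharp line was recorded off resonance. On resonance, the nuclei move while the core hole lives, redistributing intensity among the ion's vibrational levels. The origin keeps its energy, but you may no longer recognise it. Pick an excited level by mistake, and your kinetic energies come out too high, probably by one to a few tenths of an eV.

So let the stability of the envelope choose your reference. Calibrate the direct spectrum on its origin. Then overlay each isolated one-hole band on its direct counterpart, at matched resolution and at every photon energy, letting height and offset vary. Take the measurable band that changes least and keeps a recognisable peak, even if it is broader.

Read that same peak's binding energy, BE_ref, from the direct spectrum. Measure its position, KE_ref, in each resonant spectrum, and add Δ = (hν − BE_ref) − KE_ref to the axis.

The evidence for this approach is limited, so plot Δ against photon energy at fixed analyser settings. If it follows the absorption profile, suspect your reference.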